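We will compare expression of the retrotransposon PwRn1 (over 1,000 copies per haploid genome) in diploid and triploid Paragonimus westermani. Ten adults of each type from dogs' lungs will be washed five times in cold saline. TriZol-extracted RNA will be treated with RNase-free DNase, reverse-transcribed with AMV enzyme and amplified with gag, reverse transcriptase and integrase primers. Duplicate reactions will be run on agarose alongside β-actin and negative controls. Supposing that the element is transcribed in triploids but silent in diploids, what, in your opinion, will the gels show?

RT-PCR will amplify any matching DNA, so with over 1,000 copies of PwRn1 per haploid genome, carryover deserves a thought. It could produce bands in diploids even though the element is silent. To do so, however, enough DNA spanning each amplicon would have to survive both TriZol extraction, which removes most of it, and the DNase digestion. The design already includes the appropriate remedy, and making one negative control for each RNA preparation a reaction without reverse transcriptase will confirm that it worked. Carryover would also affect both types of worm, so it would be a poor explanation for bands confined to triploids.

I therefore expect a clear difference. Triploid lanes will show bands of the predicted sizes for gag, reverse transcriptase and integrase in both duplicates. β-actin will appear at similar strength in both types, confirming that the diploid RNA was intact and successfully copied, and the negative controls will be blank. The diploid lanes will show none of the three PwRn1 bands.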